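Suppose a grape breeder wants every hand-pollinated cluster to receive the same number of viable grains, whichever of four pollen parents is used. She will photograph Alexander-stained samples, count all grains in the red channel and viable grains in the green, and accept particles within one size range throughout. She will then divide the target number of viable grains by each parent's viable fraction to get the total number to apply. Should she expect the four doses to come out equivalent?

The answer follows from what each channel counts. Let a sample contain V viable and A aborted grains.

Red records both, so the true viable fraction is V/(V + A). Keeping the small aborted grains requires a low minimum area.

Green should record V alone. However, grapevine pollen in modified Alexander stain can have small fuchsin-stained blobs beside viable grains, and these register only in green. If B blobs pass the low minimum, the measured fraction becomes (V + B)/(V + A).

The dose is divided by that fraction, so the delivered share of the target is V/(V + B). Parents with counted blobs will therefore be underdosed, and since blob abundance varies by cultivar, the error need not cancel.

To reduce B without losing A, separate the limits. Measure grains and blobs, keep red's minimum low enough for aborted grains, and put green's just below the smallest viable grain. For each parent, run a few images, including the most blob-rich, with shared and raised minima. Inspect what disappears and compare both results with hand counts.

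Calculate doses with the raised minimum if it improves agreement without losing viable grains. Where blobs still pass, use hand counts.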